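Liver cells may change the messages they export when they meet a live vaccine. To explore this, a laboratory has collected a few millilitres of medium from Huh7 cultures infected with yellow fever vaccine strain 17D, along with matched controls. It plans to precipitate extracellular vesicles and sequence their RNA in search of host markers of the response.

Precipitated RNA comes from vesicles and virions alike, so subtracting viral reads leaves depth wasted. Both particles exclude RNase, so digestion alone fails. Heat preferentially breaks flavivirus particles, ending infectivity, but traces of their RNA still precipitate. It follows that heat and enzyme must act together, while surviving vesicles keep their contents covered.

Hence, dose every clarified sample with 1 U/mL RNase A, incubate for one hour at 56°C, spin (3,000 × g, 15 minutes, 4°C), and precipitate the supernatant. This extrapolates from West Nile virus, so first verify inactivation, viral RNA loss and vesicle survival.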